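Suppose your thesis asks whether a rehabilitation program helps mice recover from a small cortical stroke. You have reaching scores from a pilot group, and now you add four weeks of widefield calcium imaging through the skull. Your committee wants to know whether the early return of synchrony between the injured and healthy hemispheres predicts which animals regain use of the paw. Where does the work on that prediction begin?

It begins with your adhesive. Superglue and dental cement set unbidden, often sealing in blind patches, and one beside the infarct erases your predictor for that region. So put NOA61 optical adhesive under the coverslip. It stays fluid while you chase out every bubble under the microscope. Then protect the eyes and harden it with ultraviolet light. Don't bother clearing the skull: EDTA buys nothing measurable, and urea with detergent usually clouds during the weeks you need. Success varies across laboratories, so follow a few practice windows for a month first.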